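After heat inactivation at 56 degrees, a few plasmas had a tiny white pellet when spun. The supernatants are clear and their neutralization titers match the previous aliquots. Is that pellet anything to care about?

No, a tiny white pellet is common and harmless. It is almost certainly fibrinogen, which precipitates at 56 degrees, perhaps with a little other aggregated protein. The amount varies with the donor and freeze-thaw history, and your unchanged titers show that you haven't lost meaningful antibody activity.

Keep spinning after inactivation, at about 10,000 g for five to ten minutes, and move the supernatant to a fresh tube so that the debris doesn't clog tips or settle on the cells. You can use these samples as normal.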